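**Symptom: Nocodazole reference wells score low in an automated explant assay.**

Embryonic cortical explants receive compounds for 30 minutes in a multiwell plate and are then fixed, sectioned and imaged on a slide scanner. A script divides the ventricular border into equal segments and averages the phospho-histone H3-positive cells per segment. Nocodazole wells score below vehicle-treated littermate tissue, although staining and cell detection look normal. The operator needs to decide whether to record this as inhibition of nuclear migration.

The usual practice is to normalize each score directly to vehicle, but this assumes that a segment represents the same amount of original tissue in every well. Microtubule loss can thin the wall and extend its border roughly 1.2–1.3-fold. The same mitoses are then shared among more segments, and the average drops by about a fifth.

**Remedy:** Have the script measure the whole curved border between matched anatomical landmarks. Set s equal to treated length divided by control length, and multiply each treated score by s. Export the original score, s and the adjusted score, and include the error in s when flagging wells. Determine s again whenever the compound, dose, exposure or mounting changes.

**Verification:** Experience differs between laboratories, so confirm spreading locally by measuring wall thickness or viewing ZO-1 outlines en face. If endfoot areas indicate equal expansion in both directions, use s² for sections of fixed thickness.

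**Decision:** Flag a possible migration defect only when the adjusted score remains low. Follow up with live tracking, because prolonged mitosis also affects the count.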